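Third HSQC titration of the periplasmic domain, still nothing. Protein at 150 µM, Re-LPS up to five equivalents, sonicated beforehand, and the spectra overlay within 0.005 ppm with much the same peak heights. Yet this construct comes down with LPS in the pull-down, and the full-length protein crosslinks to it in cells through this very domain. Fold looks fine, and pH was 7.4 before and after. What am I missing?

My best bet is that very little of your LPS is available to bind. Re-LPS remains in large aggregates even after sonication, with its acyl chains buried. Protein bound to those would be invisible, and a few percent bound would pass unnoticed while still giving a pull-down band.

Try smooth LPS without detergent. It still aggregates, but its O-antigen improves dispersal, which can help even if only lipid A binds. Titrate from 0.1 to about 0.8 mg/mL, looking for small, clustered shifts without saturation. Check heights before each addition, since some domains lose signal on the micelles instead.

The next possibility is weak binding that needs avidity, supplied by beads, a dimeric tag or the full-length protein. Otherwise, the assays may differ in magnesium, salt or detergent, or the pull-down may reflect tag binding or precipitation. Crosslinking shows proximity, and loading could require a partner.

Meanwhile, repeat the pull-down with your NMR protein in NMR buffer, including no-LPS and tag-only controls, and quantify bound and free fractions. If binding disappears, match the original conditions, testing 1 mM EDTA separately if divalent cations are present.

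If only a little binds, try 30 µM protein with 20 to 50 equivalents of Re-LPS and compare dilution-corrected heights. As a mapping fallback, disperse the LPS in a detergent the domain tolerates, such as DHPC above its CMC, keeping detergent constant and using it alone as your reference. Rough LPS can give a false negative even then.

If that stays blank, mutate around the crosslinking site and test the full-length protein in cells.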